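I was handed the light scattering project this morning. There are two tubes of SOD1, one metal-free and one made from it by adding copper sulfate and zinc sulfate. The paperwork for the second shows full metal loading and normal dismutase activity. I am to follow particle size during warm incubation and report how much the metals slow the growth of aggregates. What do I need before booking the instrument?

Scattering reports particle growth whatever its cause, and these tubes may differ in more than metal. Copper can permanently oxidize cysteines while loading and activity look perfect, so I could overstate protection. I need the original cell-metalated protein, with its occupancy measured, as a third sample. I'll compare thiols across all three by maleimide-PEG gel shift, choose conditions where the original aggregates, and also run reloaded protein stripped again. Intact thiols plus restored growth would let me credit binding. Anything less, and I'll compare the original with the metal-free tube instead.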